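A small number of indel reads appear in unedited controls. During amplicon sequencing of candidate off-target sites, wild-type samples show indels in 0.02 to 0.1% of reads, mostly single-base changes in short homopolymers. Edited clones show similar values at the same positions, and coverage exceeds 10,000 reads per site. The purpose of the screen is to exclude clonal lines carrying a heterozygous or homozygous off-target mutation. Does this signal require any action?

No, this is normal background. Polymerases slip in homopolymers during PCR and sequencing, and single-base indels at 0.02 to 0.1% are typical. Finding them at the same positions and frequencies in wild-type samples shows that they are unrelated to editing.

The mutations you want to exclude would look very different. In a diploid clone, a heterozygous indel should account for about 50% of reads and a homozygous one for nearly 100%. Even one altered copy in four gives about 25%, which is 250 times your highest background. Your coverage is ample, so deeper sequencing or repeat libraries would not change the decision.

Apply one simple rule across the screen, such as inspecting the alignments for any site with more than 1% indel reads that clearly exceeds its control. A real edit usually appears as one or two distinct alleles at the expected cut position, about three bases from the PAM for SpCas9. A convincing allele at only a few percent would suggest a mixed clone, which you could subclone or drop.

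Clones that match the wild-type values pass at these sites. Report that no indels were detected above background, give the control range and read depth, and carry on with those lines.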